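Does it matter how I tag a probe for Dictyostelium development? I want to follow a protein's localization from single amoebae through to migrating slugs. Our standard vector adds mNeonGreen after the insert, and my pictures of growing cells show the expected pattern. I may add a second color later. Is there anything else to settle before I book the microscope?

Yes, settle the tag order. Your vector leaves mNeonGreen's C-terminus exposed, and such constructs can look excellent during growth yet go mostly dark in slugs.

If your protein tolerates an N-terminal tag, clone mNeonGreen, a linker, your protein and then the stop codon. If the tag has to go last, substitute Achilles, using your 488 nm laser and GFP filter. The coaA promoter evens out slug expression but will not fix the fading.

Experience differs between labs, and rescue by reversal has been shown only for Lifeact, so test both orders alongside an Achilles fusion. Match the vector, promoter and imaging settings. Measure growing cells and both ends of about ten slugs each, with no unlabeled cells added. Subtract background and divide the slug median by the growth median. A ratio far below that of Achilles points to the tag or its position. Confirm localization with an independent marker.

For your second color, favor mScarlet-I or mTurquoise2, since mCherry and mTagBFP2 can aggregate in slugs.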